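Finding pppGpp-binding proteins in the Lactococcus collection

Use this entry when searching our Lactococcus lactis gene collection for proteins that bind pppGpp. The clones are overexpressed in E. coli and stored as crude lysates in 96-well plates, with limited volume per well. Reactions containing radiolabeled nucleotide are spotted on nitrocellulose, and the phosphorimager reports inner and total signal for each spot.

1. Reserve lysate for two full passes, with and without 100 µM unlabeled GTP, before repeats. GTP-binding proteins can mask selective binders, which testing only hits would never recover.
2. Pilot both conditions. GTP should reduce empty-vector and GTPase signals while a known selective binder stays distinct. Otherwise titrate it, since 100 µM is only a working value.
3. Add 10 µL lysate to 10 µL of roughly 0.2 nM ³²P-pppGpp in 10 mM Tris pH 7.5, 100 mM NaCl and 5 mM MgCl₂, with or without GTP. Allow 10 minutes at room temperature for binding, then spot about 2 µL.
4. Correct for free probe using fraction bound = (inner signal − inner area × outer-ring signal per area)/total signal.
5. Compute Z = (fraction bound − mean)/standard deviation per plate and condition, because backgrounds differ. Exclude controls.
6. Advance Z above 2.5 in either pass, because GTP also removes genuine targets.
7. Check raw fractions, since tighter plates raise Z. Confirm with purified-protein curves and competitors, as evidence for extra discoveries remains sparse.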